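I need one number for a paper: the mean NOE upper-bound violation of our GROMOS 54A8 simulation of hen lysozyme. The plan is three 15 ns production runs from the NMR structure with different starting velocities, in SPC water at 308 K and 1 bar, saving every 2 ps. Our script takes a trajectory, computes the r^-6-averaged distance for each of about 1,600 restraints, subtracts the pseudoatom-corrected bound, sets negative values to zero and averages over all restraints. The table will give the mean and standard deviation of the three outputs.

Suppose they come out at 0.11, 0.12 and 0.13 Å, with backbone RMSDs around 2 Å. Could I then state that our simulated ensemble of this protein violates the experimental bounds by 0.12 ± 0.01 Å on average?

Backbone RMSDs near 2 Å give me no reason to suspect unfolding, and SPC is the water model intended for this force field. Its low viscosity speeds motion, but that does not itself bias equilibrium distances. Saving every 2 ps gives 7,500 frames per run, which is ample, and the bounds already include pseudoatom corrections. Starting from the NMR structure may favor agreement over only 15 ns, but that limits claims of convergence without invalidating a description of these simulations.

What about dividing the sampling into three runs? It supplies an error bar, but it also determines where the averaging stops. The script requires each run to satisfy every bound separately, whereas an ensemble satisfies an NOE through all its conformations together, with short distances weighted heavily.

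Suppose, for illustration, a bound is 5 Å and the runs give effective distances of 4, 4 and 7 Å. Their violations are 0, 0 and 2 Å, averaging 0.67 Å. Pooling their r^-6 averages gives about 4.3 Å, with no violation. The direction is general: the pooled distance cannot exceed the arithmetic mean of the three, and zeroing negative values separately prevents a satisfied run from offsetting a violated one. The combined ensemble's mean violation is therefore at most 0.12 Å.

Does the close agreement of 0.11, 0.12 and 0.13 make the difference negligible? Only if the runs violate largely the same restraints by similar amounts. Similar totals can come from different restraints, and backbone RMSD says little about side chains occupying different rotamers. There is a real risk of overstating the violation, although these outputs cannot tell me by how much.

So I would not make that statement, because 0.12 ± 0.01 Å describes individual 15 ns runs. I would concatenate the three trajectories, run the same script once and report that value for the pooled 45 ns ensemble, without attaching the ± 0.01 Å. I am certain it cannot exceed the mean of the three outputs, and I expect it to be lower.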